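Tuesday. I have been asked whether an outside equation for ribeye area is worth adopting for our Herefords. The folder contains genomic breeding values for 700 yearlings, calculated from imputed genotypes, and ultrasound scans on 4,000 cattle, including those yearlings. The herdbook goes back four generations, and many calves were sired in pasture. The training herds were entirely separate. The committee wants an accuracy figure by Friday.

A rushed figure could misjudge the equation by treating the genomic value (GEBV) as perfectly inherited. Misassigned bulls and imputation errors add variation the herdbook cannot explain. If GEBV heritability were 0.5, forcing that noise into the genetic term should turn a correlation of 0.6 into roughly 0.4. Ignoring a positive residual covariance could flatter it instead. That is only algebra, so I will fit it both ways to see how much it matters here.

First I need the GEBV's own heritability from a pedigree animal model. If it is clearly under one, I will chase up sires, sample identities and imputation quality.

Next comes bivariate REML on all the scans, with contemporary group and age for ribeye and just a mean for GEBV. Both get animal effects. Crucially, both residual variances and their covariance stay free, and I will start the GEBV residual well away from zero.

Accuracy is the genetic covariance divided by the product of the genetic standard deviations. With so few scans its standard error could be around 0.2, so the committee gets that and the GEBV heritability too.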